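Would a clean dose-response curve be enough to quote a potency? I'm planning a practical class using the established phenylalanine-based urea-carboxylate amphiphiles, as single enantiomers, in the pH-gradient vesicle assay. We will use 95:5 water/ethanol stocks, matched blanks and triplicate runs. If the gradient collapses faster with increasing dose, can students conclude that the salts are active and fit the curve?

Best answer: With self-associating compounds, I always ask whether the stock solvent could be hiding activity. Members of this family can register nothing from plain water in chloride-electrode experiments despite working from DMSO. Experience varies among labs, which is why people screening new compounds should default to DMSO and check aqueous negatives against it.

Your combination is different, though. These phenylalanine salts have similar potency from 95:5 water/ethanol and DMSO in the pH-gradient assay, although the reason for the contrast is unknown. Nor would you have a negative to explain.

So yes, keep your stocks. Have students subtract the blanks, fit the Hill equation and quote the potency with its assay, stock solvent and stock concentration.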